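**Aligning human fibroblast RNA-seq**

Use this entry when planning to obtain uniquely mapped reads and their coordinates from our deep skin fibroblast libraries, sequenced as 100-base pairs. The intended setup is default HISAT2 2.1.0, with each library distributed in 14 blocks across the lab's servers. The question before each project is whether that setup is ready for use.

Pipelines are commonly approved on alignment rate, which conceals a real change here. Aligning in blocks leaves that rate nearly flat but reports some multimapped reads as unique. Unique reads climb 1–2%, and secondary alignments drop by up to about a tenth.

1. Align a typical library twice in one piece, because you need a measure of noise.
2. Align it in 14 blocks with unchanged version, index, options and threads per process, so that only the division differs.
3. Compare unique reads, secondary alignments, coordinates and especially the project's end result, since that determines whether blocks matter. Do not rank accuracy by unique counts.
4. Approve blocks for similar libraries if differences are within noise or inconsequential, because the result is preserved.
5. Otherwise, add `--no-temp-splicesite` and the same trusted junctions everywhere, and compare again, because this workaround is still only a proposal.
6. Check spliced reads against step 1, because matching runs may both miss unlisted junctions.
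7. If meaningful differences persist or needed junctions are absent, align libraries in one piece with defaults.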